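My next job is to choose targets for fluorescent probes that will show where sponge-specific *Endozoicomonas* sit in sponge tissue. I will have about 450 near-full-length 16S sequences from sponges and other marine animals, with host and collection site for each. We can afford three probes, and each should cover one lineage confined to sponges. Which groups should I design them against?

If I pick from one tree, I risk buying probes for groups that another method breaks apart. At this scale, likelihood, parsimony and Bayesian trees differ pairwise in about two-thirds of their splits, yet several host-specific clades persist. Since these bacteria can have divergent 16S copies, I'll keep the dominant type, a precaution whose value is unproven. Then I'll realign, build all three trees and retain only their shared clades. I'll design probes against those containing only sponge sequences from several species and sites, even if that leaves fewer than three targets.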